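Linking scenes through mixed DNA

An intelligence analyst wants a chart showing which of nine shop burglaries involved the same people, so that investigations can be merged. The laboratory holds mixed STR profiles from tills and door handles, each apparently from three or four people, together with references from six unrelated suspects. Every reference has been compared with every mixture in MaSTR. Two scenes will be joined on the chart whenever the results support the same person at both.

Base each link on the Overall likelihood ratio (LR), although it is labelled "sub-sub-source". It multiplies across loci with the suspect fixed in one contributor position, then averages over positions, which addresses whether they contributed at all. The Simple ("sub-source") LR ignores position. With one contributor too many, expect it to exceed 1 for absent people, connecting unrelated burglaries, while Overall values stay below or near 1. Run both counts and flag links that change. Evidence on the inflation's size is thin, so test simulated non-contributors before drawing the chart.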